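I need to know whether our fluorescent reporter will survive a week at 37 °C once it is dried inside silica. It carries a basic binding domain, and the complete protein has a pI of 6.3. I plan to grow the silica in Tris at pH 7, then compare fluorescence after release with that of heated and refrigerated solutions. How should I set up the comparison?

Most people would use Tris and add magnesium if little solid appeared. That could leave you heating powder containing little reporter. Near-neutral proteins can escape capture despite a basic domain, and magnesium precipitate can disguise the loss.

First try 50 mM glycine at pH 7.4, monitoring the pH. Capture can be nearly complete, but evidence is sparse, so compare 1 mL reactions against Tris with and without 20 mM calcium chloride. Spin, wash, and scale up whichever leaves least protein in the liquids. Then heat your samples and compare fluorescence per milligram recovered.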